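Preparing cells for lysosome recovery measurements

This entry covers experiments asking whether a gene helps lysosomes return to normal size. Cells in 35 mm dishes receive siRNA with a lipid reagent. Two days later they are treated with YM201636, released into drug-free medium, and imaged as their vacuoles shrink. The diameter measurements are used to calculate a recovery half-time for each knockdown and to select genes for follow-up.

1. Dilute YM201636 in fresh medium, because transfection reagents can precipitate it.
2. **Before dosing, wash at least three times with 2 mL of warm complete medium.** One exchange leaves reagent behind, and underdosed cells may start with smaller vacuoles and appear to recover sooner.
3. Wash controls identically, so that handling cannot explain different half-times.
4. Add the drug and look for crystals. Vacuoles alone cannot confirm the dose, because they still form after partial drug loss.
5. If crystals appear, repeat with additional washes before fitting recovery curves, since three is not a tested optimum.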